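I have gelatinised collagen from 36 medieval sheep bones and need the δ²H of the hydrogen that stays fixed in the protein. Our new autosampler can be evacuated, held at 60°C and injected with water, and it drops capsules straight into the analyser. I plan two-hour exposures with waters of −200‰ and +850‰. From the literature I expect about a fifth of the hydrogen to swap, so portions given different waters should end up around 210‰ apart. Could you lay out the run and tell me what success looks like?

Expect your portions to differ by only about 60–65‰. With online, evacuated equilibration at 60°C for two hours, about 6% of collagen hydrogen exchanges, with a range of roughly 5–10%.

The familiar 17–25% comes mostly from offline methods, where re-adsorbed moisture may inflate the figure. Even halving it to allow for mild conditions tends to overshoot. A target of 210‰ would have you rejecting good runs.

1. Weigh two 0.3–0.4 mg aliquots of each collagen into silver capsules, one for each water.
2. Include open keratin standards, sealed reference waters and caffeine, which has no exchangeable hydrogen, in each run.
3. Flush the loaded carousel at 200 mL/min for at least 20 minutes, then evacuate it.
4. Equilibrate the first batch with one water at 60°C for two hours. Remove residual vapour and analyse over chromium at 1100°C without air exposure. Repeat with the second batch and the other water.
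5. Calculate each sample's exchangeable fraction as f = (δheavy aliquot − δlight aliquot) / (α × 1050). State α, the fractionation factor between exchangeable hydrogen and water. Choosing 1.08 instead of 1 moves f by only about half a percentage point.
6. Calculate δexchangeable = α(δwater + 1000) − 1000, then δnon-exchangeable = (δtotal − f × δexchangeable) / (1 − f), where δtotal is the reading for the aliquot given that water.

Judge success by the standards, for which precision near 2.5‰ is achievable. A fraction of 5–6% gives no reason to hunt for leaks or equilibrate longer. Check vapour delivery if f is near zero, and check for residual moisture or contamination if it is well above 11%.

The 6% figure rests mainly on one laboratory's experience, results elsewhere are mixed, and the moisture explanation is unproven. Check it on your first few sheep, and always correct each sample with its own f.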